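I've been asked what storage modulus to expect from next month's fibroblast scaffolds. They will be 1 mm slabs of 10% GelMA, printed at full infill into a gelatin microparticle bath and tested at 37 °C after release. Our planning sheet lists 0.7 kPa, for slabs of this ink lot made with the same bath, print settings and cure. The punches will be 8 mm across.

I'd be carrying a number from old samples to new ones. That misleads when the two sets differ in something the number depends on, because the forecast keeps the old set's character. With GelMA, the dangerous jump is from casting to bath printing. Prints can be more than sixteen times softer, probably because trapped particles melt out and leave pores.

But the sheet describes slabs that went through this very bath and process. Whatever printing takes away is already in the figure, and dividing again would count it twice. I'll quote about 0.7 kPa, with ordinary batch scatter, and run the job as planned.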